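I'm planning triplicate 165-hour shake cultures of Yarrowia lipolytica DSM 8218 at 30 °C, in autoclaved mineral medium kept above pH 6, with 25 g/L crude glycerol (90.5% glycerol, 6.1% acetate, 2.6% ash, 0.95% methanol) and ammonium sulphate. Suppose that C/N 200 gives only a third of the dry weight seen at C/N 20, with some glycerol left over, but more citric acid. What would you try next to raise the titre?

I'd try a two-stage culture, growing the cells with enough ammonium to build biomass, then letting nitrogen run out and feeding glycerol alone, still above pH 6. Nitrogen exhaustion triggers citrate overflow, so C/N 200 probably gives you the right physiology but too few cells to finish the substrate. C/N 20 spends most of its carbon on growth. Extra glycerol matters once there are more cells, because your starting 23 g/L or so limits the titre. A simpler first pass would be C/N 50, 100 and 150, following glycerol and citrate over time. The methanol, at about 0.24 g/L, is too dilute to be holding you back.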